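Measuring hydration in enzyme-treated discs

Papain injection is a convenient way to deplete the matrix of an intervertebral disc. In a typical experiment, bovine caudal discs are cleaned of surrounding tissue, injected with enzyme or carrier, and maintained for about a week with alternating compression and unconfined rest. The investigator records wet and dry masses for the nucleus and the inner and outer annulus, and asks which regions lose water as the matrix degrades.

The customary analysis compares enzyme with carrier, which wrongly takes for granted that culture leaves controls unchanged. Their outer annulus can rise above its fresh water content, probably because the surrounding muscle and ligament are gone. This gain can account for nearly all of an apparent dehydration by papain.

The remedy is a day 0 group. Randomize each animal's discs among three groups, and sample one group on the day of dissection. Keep washes uniform and collect the cultured groups at the same stage of loading. Calculate water (%) as 100 × (wet − dry)/wet, then estimate the three between-group differences for each region, with animal as a block and simultaneous confidence intervals.

Treated tissue is dehydrated when it lies below day 0. When controls lie above day 0 and treated tissue matches it, the treated tissue merely lacked the swelling. Matching means that the interval falls within a prespecified margin. When the groups depart in opposite directions, state both contributions.

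The supporting evidence is sparse and inconsistent across laboratories. Establish the effect locally by piloting carrier-injected discs against fresh ones.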